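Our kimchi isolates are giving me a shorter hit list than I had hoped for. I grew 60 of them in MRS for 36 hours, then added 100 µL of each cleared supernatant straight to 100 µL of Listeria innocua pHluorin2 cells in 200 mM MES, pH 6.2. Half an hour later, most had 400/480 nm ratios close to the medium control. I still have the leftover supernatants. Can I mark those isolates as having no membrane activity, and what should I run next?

The ratio reports membrane integrity only while pHluorin2 retains its two excitation peaks. Sour, lactate-heavy supernatants can erase them despite that much MES, so both your negatives and your hits remain unproven.

Adjust the leftovers to pH 6.2 with NaOH and rerun them all, adding 440 nm excitation with emission at 520 nm. Accept a ratio only where F440 < (F400 + F480)/2, which confirms the trough. Recheck pH and retest wherever that fails. It is unclear how widespread the problem is, so also compare spectra using a known producer's untreated and adjusted supernatant.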